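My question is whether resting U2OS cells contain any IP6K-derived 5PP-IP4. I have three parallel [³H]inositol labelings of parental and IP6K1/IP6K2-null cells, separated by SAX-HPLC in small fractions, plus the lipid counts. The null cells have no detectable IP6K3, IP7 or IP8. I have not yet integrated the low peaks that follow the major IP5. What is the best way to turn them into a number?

Two neighboring peaks in that region respond oppositely to IP6K deletion. The first, I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5, goes up. The second, where 5PP-IP4 elutes, can lose most of its counts even under resting conditions, although it stays above baseline. One window covering both could persuade you that your cells make almost none.

Run a standard for each and draw a boundary between them. For every labeling, calculate:

R = (null second peak / null lipid counts) / (parental second peak / parental lipid counts).

Then give the mean and spread of 1 − R as the IP6K-dependent share. A share reliably above zero supports IP6K-derived 5PP-IP4 in your resting cells.

Describe what remains in the null cells as unidentified co-eluting material. Given your controls, it is no reason on its own to suspect surviving kinase. The formula treats it as constant, so any increase after deletion makes your share too small.

This behavior has not been established across cell lines or gradients, so let your replicates tell you how large the decrease is.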